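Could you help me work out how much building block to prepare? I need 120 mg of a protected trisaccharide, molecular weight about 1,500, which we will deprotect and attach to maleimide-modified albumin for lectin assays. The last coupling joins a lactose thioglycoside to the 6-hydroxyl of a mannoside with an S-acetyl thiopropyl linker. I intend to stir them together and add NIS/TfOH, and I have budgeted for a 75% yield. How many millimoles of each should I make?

Thioglycoside coupling yields can depend sharply on addition order when the acceptor contains a thioester. Your linker is one, and the promoter probably attacks it. Premixing could leave almost no product with either NIS/TfOH or p-TolSCl/AgOTf, so making extra material is no remedy. Activating the donor beforehand can give around 70%, but precedent is narrow, so budget for 50%.

Acceptor needed equals target mass divided by the product of molecular weight and fractional yield: 120/(1,500 × 0.50) = 0.16 mmol. That calls for about 0.18 mmol of donor, plus some of each for a pilot.

Those amounts assume the following procedure. Dry the donor over 4 Å sieves in dichloromethane (0.1 M) for 30 minutes. At −78 °C, add 3 equivalents of AgOTf, followed five minutes later by 1.0 equivalent of p-TolSCl, with no excess. Only when TLC shows the donor has gone should you introduce 0.9 equivalent of acceptor. Warm to −20 °C over an hour and quench with diisopropylethylamine on completion.

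Verify the pilot product's mass and thioester, then recalculate using its isolated yield.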